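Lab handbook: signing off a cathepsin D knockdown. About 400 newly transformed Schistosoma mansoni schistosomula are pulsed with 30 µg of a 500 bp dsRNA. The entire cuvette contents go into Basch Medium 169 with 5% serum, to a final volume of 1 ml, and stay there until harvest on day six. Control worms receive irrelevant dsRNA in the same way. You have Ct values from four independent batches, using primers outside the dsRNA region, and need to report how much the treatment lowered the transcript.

Electroporation gives poor gut knockdown in these larvae when the dsRNA is washed off straight afterwards, because silencing depends mainly on prolonged soaking, probably through feeding. Here the whole 30 µg stays in 1 ml for six days. The worms have had a full soaking dose, so analyse the experiment as usual.

1. Review the survival records, melt curves and controls without reverse transcriptase. Dying worms or contaminating DNA can distort any expression measurement.

2. Average the technical replicates and subtract reference Ct from cathepsin D Ct for each culture. This ΔCt corrects for the amount of input material.

3. Subtract control ΔCt from treated ΔCt within each batch. Pairing removes variation shared by worms from the same preparation.

4. Calculate the mean d and standard deviation s of the four differences. The 95% confidence interval is d ± 3.18 × s/2. Batches are the independent units, so extra PCR wells do not increase the sample size.

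5. Convert the mean and both limits with 1 − 2^(−d), provided amplification is close to a doubling per cycle. A shift of two cycles means 75% knockdown.

6. Compare the estimate with the expected reduction of about three quarters or more for a gut target. That benchmark applies to this exposure. Outcomes vary among laboratories, however, so check it against your own interval.

7. Examine an untargeted transcript and, if lysate is available, protease activity. These show whether the effect is specific and reaches the protein. Normal-looking worms can still be well silenced.

8. Report the estimate with the pulse settings, concentration and culture time, so that others can reproduce it. If the checks pass and the interval lies above zero, sign off the measured reduction. This question needs no additional delivery experiment.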